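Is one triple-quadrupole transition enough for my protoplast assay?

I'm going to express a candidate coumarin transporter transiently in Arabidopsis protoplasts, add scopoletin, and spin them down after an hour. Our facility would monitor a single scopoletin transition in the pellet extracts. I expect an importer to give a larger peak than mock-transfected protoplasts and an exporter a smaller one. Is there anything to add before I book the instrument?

Keep the supernatants, and search for scopoletin conjugates before fixing the acquisition method. Run full scans of fed and unfed protoplasts, watching for additions of 162.053 Da per hexose. A method aimed at the parent peak leaves these out of the count.

That omission can reverse a conclusion. In tobacco BY-2 cells given fraxetin, the exporter NtPDR3 can increase the free compound inside even though stored glycosides drop to around a fifth. Your protoplasts may behave differently, but it is good reason to look.

If metabolism is negligible, scopoletin in pellet and supernatant will do. Otherwise, add calibrated transitions for the conjugates. Using equal protoplast densities, add up the moles of every form in each fraction. Divide the pellet total by the combined total to get retention, and the combined total by the dose to check that losses are similar.

Reduced conjugation can also lower retention, so independent evidence, such as poorer secretion from silenced plants, is valuable. Book the full scans first, and take a shift of the total from pellet to supernatant as likely export.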